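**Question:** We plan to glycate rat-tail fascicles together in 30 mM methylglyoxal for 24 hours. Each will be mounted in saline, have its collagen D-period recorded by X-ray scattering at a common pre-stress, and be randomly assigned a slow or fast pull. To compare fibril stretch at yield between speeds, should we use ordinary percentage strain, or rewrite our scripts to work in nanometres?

**Best answer:** You would be measuring each sample against its own starting value, so ask whether the thing you are comparing can move that value. If it can, a difference at the start masquerades as a difference in response.

That happens when glycated tendon is compared with untreated tendon. Methylglyoxal can shorten the starting period, D₀, by 1–2 nm, so treated fibrils show more strain even when they finish at the same period.

Your groups, however, share one incubation, and speed is assigned after D₀ is recorded. A pull cannot change a measurement that preceded it. Keep your scripts, calculate (D − D₀)/D₀ for each fascicle, and compare the two speeds as usual.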